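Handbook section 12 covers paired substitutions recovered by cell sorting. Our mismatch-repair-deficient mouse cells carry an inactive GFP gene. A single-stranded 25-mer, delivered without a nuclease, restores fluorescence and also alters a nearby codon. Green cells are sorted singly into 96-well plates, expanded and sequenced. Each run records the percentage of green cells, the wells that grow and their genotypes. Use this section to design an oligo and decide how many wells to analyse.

1. Number the oligo from its 5′ end and put the GFP-restoring base at 13 as a locked nucleic acid (LNA). The sorter, like a drug, reports only this change. Very little flanking sequence need enter the genome, so a green cell often lacks the second one.

2. For a second change in the 5′ arm, call its position k and order phosphorothioates at the three linkages from k to k+3. A change at 5 takes them at 5–6, 6–7 and 7–8. Keep that base as ordinary DNA and all other linkages as phosphodiesters. This is the decisive step, because an endonuclease seems to remove the outer six to eight nucleotides after annealing. Correct protection can turn double edits from a small minority into most of the clones.

3. Check the placement on the order form. No ordinary bond should separate the changed base from the block, since a cut there still loses it. Expect only partial rescue from a block further inward, and none from one at the terminus. A 5′ LNA or acridine can increase edited cells while barely changing the share with both edits.

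4. For a change in the 3′ arm, make the changed base an LNA instead. That side appears to be shortened by exonucleases before annealing. Do not add a more distal LNA, which can cost most of the editing.

5. Sort a pilot with protected and unprotected oligos, starting with abundant cells because a 5′ mismatch depresses yield. Multiply green clones recovered per input cell by p, the fraction with both changes. Choose on this product, as fluorescence alone can favour the wrong design.

6. Analyse n grown wells, where Binomial(n, p) reaches your target with 95% probability. Ten suffice for five clones at p = 0.7. Sort extra wells for losses and spares.

7. Repeat the pilot for each locus or spacing, because the 5′ rule has support from only one position in one drug-selected reporter. Do not assume it applies with intact mismatch repair or at Cas9 breaks.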